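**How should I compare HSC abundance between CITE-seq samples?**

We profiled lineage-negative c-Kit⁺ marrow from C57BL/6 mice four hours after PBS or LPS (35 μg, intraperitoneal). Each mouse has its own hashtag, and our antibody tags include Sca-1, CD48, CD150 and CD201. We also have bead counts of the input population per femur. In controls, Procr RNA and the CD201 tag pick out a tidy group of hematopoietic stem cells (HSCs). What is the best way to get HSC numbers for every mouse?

**Best answer:** Most people would label the Procr-positive or CD201-positive cells in every sample and count them. That creates false depletion here. Procr encodes CD201, and both transcript and protein drop steeply within four hours of LPS, so their agreement does not confirm cell loss. Conventionally defined HSC numbers appear stable at that point.

Use your tags to select Sca-1⁺ CD48⁻ CD150⁺ cells among good-quality singlets, with shared thresholds. For each mouse, calculate:

HSCs per femur = (selected cells ÷ all retained Lin⁻ c-Kit⁺ cells) × Lin⁻ c-Kit⁺ cells per femur.

Then present Procr expression, CD201 signal, percent positive and both subset counts as separate results, using a background control suited to antibody tags. An unchanged total with more negative cells suggests altered expression.

Compare Sca-1 tags and the sorter's c-Kit intensities across groups too. If these and the total move, try the count with and without Sca-1 to check for progenitors. The evidence for stability is sparse, so verify it by flow on matched marrow, and pilot any other time or stimulus. These counts describe phenotype only.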